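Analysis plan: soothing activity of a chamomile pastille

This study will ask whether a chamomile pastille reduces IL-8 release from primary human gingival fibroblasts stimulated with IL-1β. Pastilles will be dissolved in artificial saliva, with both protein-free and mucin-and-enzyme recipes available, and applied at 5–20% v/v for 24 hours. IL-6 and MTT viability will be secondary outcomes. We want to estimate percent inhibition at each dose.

Before testing pastilles, we will measure all three outcomes with each saliva alone at 0, 5, 10, 15 and 20%, with and without IL-1β. A vehicle that raises cytokines could hide real inhibition, and viability would not reveal it. Complete saliva raises both IL-8 and IL-6 in gingival fibroblasts. Protein-free saliva elevates IL-8 dose-dependently, up to approximately 15-fold at normal viability, in primary oral epithelial monolayers in EpiLife. That large rise is established only there, so our fibroblasts need their own check.

We will select recipe, percentage and model together, requiring small blank responses and preserved IL-1β induction. If no fibroblast condition qualifies, we will reframe the study around 3D EpiOral, which has no consistent saliva-driven IL-8 rise. We would begin with ORL-200 and protein-free saliva, repeating the blanks at 20–100% apically with buffer and air-exposed controls.

All pastille doses will contain equal total saliva. Percent inhibition will be 100 × (S − T) / (S − B), where B is saliva alone, S is saliva plus IL-1β, and T is pastille solution plus IL-1β. We will report the saliva's own effect alongside each estimate.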